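Worms on agar containing both MitoSOX dye and the sulfide donor GYY4137 can barely glow. It looks as though the donor has eliminated the superoxide that the dye detects. Limited evidence suggests that it has instead quenched the dye, by chemistry that remains unidentified.

Cells given long, heavy doses of MG132, which stops the proteasome destroying proteins, can end up with less of an introduced protein. Its mRNA has dropped, for reasons unknown, so the blot no longer reports destruction alone. Without any known common mechanism, both treatments take away a prerequisite of the signal.

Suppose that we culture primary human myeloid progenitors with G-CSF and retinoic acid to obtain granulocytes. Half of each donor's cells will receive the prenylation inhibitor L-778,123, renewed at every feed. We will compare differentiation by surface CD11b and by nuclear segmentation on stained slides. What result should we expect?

These readouts have prerequisites within the drug's reach, and losing one would hide any progress the cells make. As the glow needs working dye and the blot needs mRNA, surface staining needs vesicle traffic, which depends on prenylation. Treated progenitors may therefore look less differentiated than they are.

In HL60 cells, uninterrupted L-778,123 reduces surface CD11b, probably by this route, and suppresses segmentation, although granulocytic genes are strongly induced. The two readouts thus agree on a false block. Primary cells could do likewise or truly arrest, so distinguish the possibilities.

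1. Include uninduced and inhibitor-only controls.
2. Decide from ITGAM, ITGB2 and JAML mRNAs, with a verified reference gene. Declare a block only if induction fails in viable cells.
3. Wash duplicate inhibitor and vehicle cultures at 24 hours. Restore the inducers to both, since the pulse that suffices for HL60 may not suffice here.
4. Once the controls mature, test the washed cells. If the HL60 pattern holds, surface markers and respiratory burst should appear despite unsegmented nuclei.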